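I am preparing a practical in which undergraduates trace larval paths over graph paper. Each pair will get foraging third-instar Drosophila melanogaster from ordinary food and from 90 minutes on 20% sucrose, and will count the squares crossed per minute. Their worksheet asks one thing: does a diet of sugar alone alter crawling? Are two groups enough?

Your worksheet asks whether the diet alters crawling and leaves the motive aside, so two groups are enough. Larvae on this much sucrose become thirsty as well as short of protein, and blaming protein hunger would first require giving water back, with equally handled controls. Your answer holds whichever need is responsible.

Stagger the dishes so that each gets its 90 minutes, give every larva the same quick rinse, and use the same crawling surface throughout. Keep your design, and have the students conclude from higher counts that the sugar-only diet speeds crawling.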